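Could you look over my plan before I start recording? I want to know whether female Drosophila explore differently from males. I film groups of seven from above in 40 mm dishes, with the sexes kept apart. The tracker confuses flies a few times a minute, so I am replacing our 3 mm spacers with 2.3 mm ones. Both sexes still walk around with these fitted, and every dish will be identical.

A quick comparison in those dishes could report a response to confinement as a sex difference. Low ceilings can make paths less straight and increase central movement, and female locomotion changes more, probably because females are larger.

1. Keep 3 mm of internal height. Support for it is limited to one strain and does not prove it optimal, but seeing flies walk at 2.3 mm does not validate that height.

2. Keep each dish to one sex, genotype and treatment, and use each video's average as one observation. Such averages largely tolerate swaps. Correct a few videos manually to check yours.

3. Report centre and edge separately, dividing them where the wall's occupancy peak ends. Overall values can conceal effects.

4. Always use seven flies and even visible lighting.

If you must go lower, first record independent groups at both heights. For each sex and metric, compute d = (low mean − high mean) / the larger standard deviation. Regress female d on male d, separately for locomotor and social measures. Large effects, or slopes far from one, argue against switching.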